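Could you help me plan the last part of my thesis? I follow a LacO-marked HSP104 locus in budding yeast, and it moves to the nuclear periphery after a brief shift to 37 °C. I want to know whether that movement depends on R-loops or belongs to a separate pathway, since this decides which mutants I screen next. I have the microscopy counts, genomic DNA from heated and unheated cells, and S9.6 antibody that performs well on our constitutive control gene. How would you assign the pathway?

Most people would run S9.6 immunoprecipitation (DRIP) on that DNA and, if HSP104 stayed flat, call the movement hybrid-independent. That could misdirect your whole screen. DRIP can overlook acutely induced hybrids while the control gene looks fine, probably because they are too unstable to survive extraction. Trap them in cells by crosslinking tagged RNase H1 (R-ChIP).

1. Prepare strains carrying tet-off FLAG-tagged yeast RNase H1 or empty vector. Keep them in 5 µg/mL doxycycline until 16 hours before harvest.
2. Grow both at 25 °C to OD600 0.5. Leave half unshifted. Give the rest an equal volume of 49 °C medium, then 15 minutes at 37 °C.
3. Fix before pelleting, which is the crucial step. Treat 20 OD units at culture temperature for 10 minutes with 1% formaldehyde and 100 mM potassium phosphate, pH 7.5. Quench with 0.27 M glycine, wash cold and freeze.
4. Bead-beat in 1 mL of 50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate and protease inhibitors. Sonicate, spin for five minutes at 2,500 × g and reserve 2% as input.
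5. Bind to 25 µL anti-FLAG agarose overnight at 4 °C.
6. Wash twice each in lysis buffer, lysis buffer plus 360 mM NaCl, and 250 mM LiCl ChIP buffer, then once in TE.
7. Elute in TE with 1% SDS for 10 minutes at 65 °C. Add proteinase K and 250 mM NaCl, incubate for an hour at 42 °C and 30 minutes at 65 °C, then purify.
8. Run gene-body and intergenic qPCR. Percent input is about 2 × 2^(Ct_input − Ct_IP). Avoid normalizing to constitutive genes, which heat can repress.

Look for signal above the unheated, intergenic and heated empty-vector values, since strong transcription alone produces background.

Occupancy is indirect, the active enzyme can remove some hybrids, and evidence that R-ChIP generally outperforms DRIP is thin. Assign the pathway only after testing whether movement strengthens in a hybrid-accumulating THO mutant and weakens with RNase H1 overexpression.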